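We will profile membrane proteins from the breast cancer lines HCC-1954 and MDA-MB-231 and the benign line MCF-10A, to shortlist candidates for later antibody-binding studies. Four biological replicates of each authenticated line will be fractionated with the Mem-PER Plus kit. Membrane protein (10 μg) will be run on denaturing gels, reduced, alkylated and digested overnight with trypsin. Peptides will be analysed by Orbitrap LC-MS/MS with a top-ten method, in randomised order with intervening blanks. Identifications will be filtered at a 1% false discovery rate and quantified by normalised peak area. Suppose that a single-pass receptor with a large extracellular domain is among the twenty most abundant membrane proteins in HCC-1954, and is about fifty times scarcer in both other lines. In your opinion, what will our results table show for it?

The table should show the receptor confidently identified in all four HCC-1954 replicates, with many unique peptides and one of the larger normalised peak areas. In MDA-MB-231 and MCF-10A it will be much weaker, with fewer peptides and possibly some missing values.

Membrane proteins can be under-represented because hydrophobic segments digest and extract poorly, but this receptor has only one such segment. Its large extracellular domain should supply plenty of soluble tryptic peptides, even after glycosylated ones are discounted. Top-ten acquisition favours abundant ions, so a protein this plentiful will be sampled repeatedly. Randomisation and blanks limit the influence of drift and carryover, and a fiftyfold difference far exceeds ordinary replicate variation.

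The measured ratio need not be exactly fifty, because the weaker signals are less precisely quantified, and any missing value should be read as undetected in that run. The receptor will still stand out as strongly enriched in HCC-1954 over both other lines, and it belongs on the shortlist for antibody-binding studies.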